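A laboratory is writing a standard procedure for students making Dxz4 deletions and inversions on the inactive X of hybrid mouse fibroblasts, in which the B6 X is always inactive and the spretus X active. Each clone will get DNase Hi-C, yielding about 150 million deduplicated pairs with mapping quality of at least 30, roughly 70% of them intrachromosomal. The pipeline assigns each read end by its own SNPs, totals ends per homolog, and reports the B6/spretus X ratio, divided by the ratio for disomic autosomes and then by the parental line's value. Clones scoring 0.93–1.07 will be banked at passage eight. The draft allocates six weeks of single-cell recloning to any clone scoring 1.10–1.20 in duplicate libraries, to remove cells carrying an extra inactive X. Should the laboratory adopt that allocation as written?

If a fraction of otherwise diploid cells carries a second inactive X, the score should be one plus that fraction, so 1.10 to 1.20 would mean 10 to 20% of cells. That is biologically plausible, since an extra silent X is well tolerated. But I need to know whether anything else gives that score before spending six weeks on it.

Counting noise will not, with 150 million pairs, even after keeping only X-linked ends with informative SNPs. Mapping bias towards B6 should cancel against the parental line. Loss of the spretus X would raise the ratio, but a cell left with only an inactive X would not survive. I also wonder about refolding, since these edits change the inactive X's bipartite structure. If an end inherited its allele from its partner, altered contact distances could distort the totals. Here each end is assigned independently, so merely changing partners leaves its count intact.

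That does not quite make the count a measure of DNA quantity, though. To become a read, a stretch of the B6 X must be reached by DNase in fixed chromatin, cut, and ligated to a neighbour. The inactive X is compact, and parental normalisation corrects its recovery only if that recovery stays the same after editing. The students are deliberately altering the packing of that very homolog. Autosomes cannot correct an effect confined to it, and duplicate libraries would reproduce the effect faithfully. Silencing largely survives Dxz4 loss, so I would not predict a shift as large as 10 to 20%, but nothing stated excludes it. If that were the cause, every subclone would inherit it and recloning would achieve nothing. The same would hold for a partial B6 X duplication present throughout the clone.

Counting chromosomes directly separates these cases within days, and an extra X in 10 to 20% of cells would be readily visible among a few hundred nuclei.

I would not adopt the allocation as written. I would have a score of 1.10 to 1.20 trigger X chromosome DNA FISH, with an autosomal ploidy probe and the parental line alongside, and allocate the six weeks only when it confirms excess cells with an extra X. I am confident in that rule, while the cause in any particular clone remains open.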